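**Temperature can silence or reverse an aptamer sensor**

The same aptamer on a transistor can respond to the same target in opposite directions at different temperatures. This happens with cortisol aptamers tethered in a hydrogel on an organic electrochemical transistor. With one, the target lowers the output near 20 °C, produces no response at 25–30 °C, and raises the output near 35 °C. At the silent temperatures, that aptamer still binds in solution. Another also reverses, but responds at 25 °C, so the pattern depends on the sequence.

A room-temperature screen can therefore discard a usable aptamer, and a bench calibration can have the wrong sign at body temperature. Target-free output stays similar across temperatures, so a steady baseline gives no warning, and re-zeroing fixes neither problem. Be alert whenever you screen or calibrate at one temperature and measure at another, or when a known binder gives no signal.

The signal comes from a target-induced change in the aptamer gel, which binding in solution does not guarantee. Its direction tracks the gel's capacitance: output falls when capacitance rises, and rises when it falls. A possible explanation for the reversal is that temperature changes the unbound fold, so binding compacts the DNA layer when cool, extends it when warm, and leaves it unchanged in between. Alternatively, warming could bring in an opposing response from the gel or anchor.

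Whatever the cause, a workable approach is to measure each aptamer at several temperatures, such as 18, 21, 25, 30, 35 and 37 °C. Record the direction and fit a separate dose-response curve wherever the aptamer responds. Test a silent aptamer by titration calorimetry before concluding that it does not bind.

The reversal is established for this target and platform in buffer. For other targets, attachments, transistors or media, check before assuming that a calibration transfers. On one device in your own medium, measure a blank, a mid-range dose and a near-saturating dose in triplicate at your calibration temperature and at the low, usual and high temperatures of use. The mid-range dose matters because affinity also changes with temperature. Include a nonbinding strand at each temperature, and compare the sign and size of the aptamer-specific response.

Use one calibration only if sign and size hold steady at both doses. Otherwise, the first thing to try is to keep the aptamer, hold the sensor at a temperature where it responds clearly in either direction, and calibrate there.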